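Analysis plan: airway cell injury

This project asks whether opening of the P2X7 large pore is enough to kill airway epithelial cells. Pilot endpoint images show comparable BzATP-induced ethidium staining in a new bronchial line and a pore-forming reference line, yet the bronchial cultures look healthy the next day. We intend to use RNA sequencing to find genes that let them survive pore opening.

The customary analysis would label every ethidium-positive cell as pore-forming, but this small dye also enters cells with more restricted permeability. We could end up explaining survival of a pore that never opened. Sequencing will therefore depend on the following check.

**Measurements.** Both lines will receive ethidium or the larger TO-PRO-3, with vehicle, BzATP, or BzATP plus selective antagonist. We will verify antagonist-sensitive calcium influx and acquire images every few seconds for at least 20 minutes at 37°C and constant pH.

**Outcomes.** We will compare the positive fraction and onset time for each dye, using its vehicle mean plus three standard deviations as the cutoff and discarding shedding cells. Blebbing, along with caspase-3 and viability at about 20 hours, will be secondary outcomes.

**Decisions.** The survival analysis will proceed only if bronchial cells show antagonist-sensitive uptake of both dyes. Runs in which the reference excludes TO-PRO-3 are invalid. If only bronchial cells exclude it, despite extended stimulation, we will instead investigate why no large pore is detectable. Truncated receptors are a tentative explanation, which we would examine by splice-junction PCR and an antibody independent of the C-terminus.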